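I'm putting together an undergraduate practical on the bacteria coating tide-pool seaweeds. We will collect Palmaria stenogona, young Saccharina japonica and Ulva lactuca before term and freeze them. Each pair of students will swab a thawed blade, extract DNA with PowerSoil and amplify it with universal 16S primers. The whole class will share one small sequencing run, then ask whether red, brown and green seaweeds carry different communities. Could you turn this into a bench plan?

Your blades are full of chloroplasts, whose DNA those primers also amplify. With this red alga and kelp, once frozen, swabbing or grinding spends a larger share of reads on the host than washing does. Washing may leave more host cells intact, or its clearing spin may remove chloroplast-bearing debris. Have the students proceed as follows.

1. Place 1.5–5 g of blade in phosphate-buffered saline with 1% BFR Peroxyvir. This detergent and enzyme biofilm remover roughly doubles the yield over plain buffer, and 0.1% does almost as well if supplies are tight.
2. Shake for two hours at 25 °C and 180 rpm.
3. Clear debris at 300 × g for 15 minutes.
4. Transfer the supernatant and spin it at 10,000 × g for 10 minutes at 4 °C.
5. Extract the pellet with GeneJET Genomic, trying QIAamp Fast DNA Stool first for kelp. Both generally give fewer chloroplast reads and more consistent profiles than PowerSoil. Tell students to keep QIAamp kelp extracts even if the DNA barely registers, as these sequence well.
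6. Test PCR on undiluted, tenfold and hundredfold diluted extracts, since many need dilution.
7. Sequence a reagent blank for each kit. Washes yield less DNA than swabs, and GeneJET reagents contribute reads.

Allow for losing up to two-fifths of the Palmaria reads to chloroplasts even so.

In Ulva, washing has no clear chloroplast advantage over grinding. Before term, sequence three swabbed and three washed pieces using one kit, and do likewise for any fresh material or extra species. Favor washing where it cuts the host share and leaves enough bacterial reads.

Preparation also shifts bacterial proportions, so comparisons between seaweeds need matching methods. Build the main exercise around washed Palmaria and kelp, both extracted with QIAamp, and make Ulva an extension project.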